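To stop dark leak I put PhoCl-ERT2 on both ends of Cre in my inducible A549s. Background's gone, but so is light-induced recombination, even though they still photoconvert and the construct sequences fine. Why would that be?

Most likely the second cage has made release too inefficient. Photoconversion reports cleavage, but only some cleaved PhoCl then dissociates, and one remaining ERT2 can hold Cre in the cytoplasm. If 20% of modules release, only about 4% of your Cre is now freed.

I'd rebuild as Cre-PhoCl-ERT2-ERT2, using full-length Cre with a free N-terminus and about seven glycine-serine residues between the ERT2s. That adds retention, yet one cleavage removes both anchors. Some leak will remain and accumulates with expression and time, so titrate a 24-hour induction (from 2 to 10 nM for doxycycline), wash out and illuminate promptly. Compare with inducer alone at day six. Use charcoal-stripped serum, shield the plates from room light, and sort out already recombined cells first.

The cause isn't certain, so meanwhile give your induced cells 1 µM 4-hydroxytamoxifen for 24 to 48 hours in the dark, with Cre mRNA or adeno-Cre in a parallel well, and score at day five or six.

1. If tamoxifen works, release is limiting. To try rescuing this line, induce for 48 hours and give three to five 405 nm exposures about 30 minutes apart. PhoCl2c, which dissociates more completely, is another option.
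2. If only the added Cre works, the larger fusion is probably underexpressed or impaired. Compare it with the old version on an anti-Cre western. Raise the inducer or sort brighter cells if levels are low. If they're normal, check that Cre is full length and lengthen the linkers.
3. If neither works, the reporter has been silenced or lost, which would also explain the vanished background. Go back to an earlier reporter stock.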